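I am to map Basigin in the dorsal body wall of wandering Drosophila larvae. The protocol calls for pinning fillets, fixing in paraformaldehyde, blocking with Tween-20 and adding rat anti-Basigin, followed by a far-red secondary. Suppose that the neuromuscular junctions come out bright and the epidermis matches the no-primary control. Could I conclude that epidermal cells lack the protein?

Most people would suspect a dead antibody, but bright junctions would exclude that. What bothers me is inferring absence from one binding site in chemically altered tissue. A covered site gives the same blank as a missing molecule. In electron microscopy, some antibody fragments bind lone HIV envelope subunits but leave the closed assembly bare, probably because adjacent subunits are in the way.

My junctions could be the lone subunits and my epidermis the assembly, so I would be leaving an expressing tissue off the map. Indeed, fixing first makes epidermal Basigin undetectable with this antibody while sparing junctions and neurons, although nobody has established why.

I could conclude nothing from that blank. I'll put the primary on live fillets for 15 minutes, at 1:100 in detergent-free saline, then rinse and fix for 18 minutes in 4% paraformaldehyde. I'll keep the Tween-20, avoid Triton X-100, and look for epidermal cell outlines beside a fixed-first fillet imaged identically.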